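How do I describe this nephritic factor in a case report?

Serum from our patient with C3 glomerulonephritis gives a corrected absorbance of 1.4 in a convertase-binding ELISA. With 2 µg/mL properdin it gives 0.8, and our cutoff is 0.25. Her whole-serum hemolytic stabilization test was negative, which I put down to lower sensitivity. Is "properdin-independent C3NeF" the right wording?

That wording could give her the wrong subtype. A properdin-inhibited antibody can stay above the ELISA cutoff while failing to stabilize in whole serum. The falling absorbance cannot settle it either, because independent antibodies also lose binding. For now, give both readings and write "subtype undetermined".

The deciding experiment is a two-step rabbit erythrocyte time course, with convertases assembled under C5 blockade from equal parts patient and normal serum. Run it with and without Salp20 (6.25 µg/mL of undiluted serum) to block properdin. After controls reach background, around 50 and 60 minutes with Salp20 and 30 and 40 without, divide her mean lysis by the matching normal pool's. A positive ratio exceeds that condition's healthy donor mean plus three standard deviations.

If activity appears only under blockade, call it inhibited, and confirm that her purified IgG acts much more strongly in properdin-depleted than in normal serum. Add an ELISA properdin titration, from zero to at least 4 µg/mL, against typed references. Mention that this subtype's clinical relevance is unknown.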